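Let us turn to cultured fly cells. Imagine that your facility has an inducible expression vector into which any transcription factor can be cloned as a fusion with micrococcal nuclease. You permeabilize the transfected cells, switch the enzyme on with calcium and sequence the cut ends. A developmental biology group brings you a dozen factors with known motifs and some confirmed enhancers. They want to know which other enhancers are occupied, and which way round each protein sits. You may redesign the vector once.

Think of the nuclease as a dog on a leash. You might shorten the leash to confine it, but what it can reach also depends on where the post stands. Here the post is the tagged terminus. If that stands far from DNA, eight residues may give you no cuts at all. If it ends a floppy tail, trimming probably changes little.

So, first, give the vector about 33 mostly hydrophilic residues between factor and enzyme. Eight vector residues followed by 3×FLAG and a few joining residues will do. The support for this comes from a handful of yeast fusions, and reach is only the likely explanation, so retest it at your confirmed enhancers.

Second, allow cloning at either end, because moving the post is how you seek direction. Choose the terminus nearest the bound DNA, and consider switching when a tail or domain intervenes.

Third, run any shorter linker alongside the long one for that same factor. When an expressed fusion is silent, add length before doubting binding.

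Fourth, make your calls from an early sample, starting at about 30 seconds and checking that timing in your cells. Late peaks with poor motifs need independent evidence. They might be incidental cuts near real sites, even after control subtraction. Search and align random sites identically, and ask whether your late peaks differ in DNA shape or cluster near strong sites.

Fifth, count fragment ends per base, multiply by genome size over mapped fragments, and subtract equally scaled free nuclear nuclease. Average 100 bp windows by motif strand, using matches with p < 0.001 for orientation.

Finally, verify that known sites rise well above random regions, and inspect the two flanks. A one-sided pattern reveals orientation. A balanced pattern can still come from an oriented protein, and cuts within a two-part motif may reflect its accessible spacer.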